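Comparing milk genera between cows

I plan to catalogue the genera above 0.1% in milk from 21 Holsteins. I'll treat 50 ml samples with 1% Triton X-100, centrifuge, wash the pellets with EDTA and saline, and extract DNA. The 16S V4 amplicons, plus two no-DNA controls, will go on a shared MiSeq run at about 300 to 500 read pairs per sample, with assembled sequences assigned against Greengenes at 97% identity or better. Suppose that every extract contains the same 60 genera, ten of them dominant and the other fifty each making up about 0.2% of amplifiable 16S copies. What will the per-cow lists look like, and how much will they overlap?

Since all 60 genera exceed the 0.1% cutoff, you might expect 21 nearly identical lists. That requires enough reads to sample the rare ones reliably, however. At 300 to 500 read pairs, a genus at 0.2% yields only 0.6 to 1 read on average, so its chance of appearing at all is about 45 to 63%, even before filtering losses. A single read already represents 0.2 to 0.33%, so the cutoff excludes nothing you detect.

Each list will therefore contain the ten dominant genera and a random 23 to 32 or so of the rare ones, mostly as one or two reads. Two cows will share roughly 20 to 30 genera, about half of their combined list. Probably only the dominant ten will appear in all 21, although pooling the cows should recover all 60.

The lists will suggest a small core plus considerable individual variation, but those differences will be sampling noise. You need roughly 20,000 reads per sample, giving about 40 per rare genus, for the lists to agree.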